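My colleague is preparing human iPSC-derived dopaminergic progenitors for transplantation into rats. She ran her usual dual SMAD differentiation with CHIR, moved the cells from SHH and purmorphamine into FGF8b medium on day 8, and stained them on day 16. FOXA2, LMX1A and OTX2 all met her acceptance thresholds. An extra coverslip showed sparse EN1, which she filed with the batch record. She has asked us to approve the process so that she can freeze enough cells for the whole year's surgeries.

Settle the purmorphamine duration before making the bank. Her three acceptance markers become widespread before midbrain identity is complete, so they can pass a batch that is short of EN1. Stopping Hedgehog stimulation on day 8 is a plausible cause, alongside her WNT and FGF8 settings. Longer purmorphamine exposure can lift EN1 substantially while her acceptance percentages look unchanged.

I would base a pilot on Neurobasal with B27, starting on day 0 with 100 nM LDN193189, 10 µM SB431542 and roughly 0.8 µM CHIR99021. She should tune CHIR for a modest dip in OTX2 transcripts with no GBX2 induction, and drop SB431542 on day 5. Purmorphamine at 2 µM and SHH at 100 ng/mL begin on day 1, as starting sooner can cost LMX1A or consistency. FGF8b at 100 ng/mL joins on day 9, and CHIR rises to 7 µM on day 11. These four factors stay until day 16, which lets EN1-positive cells keep accumulating beyond day 13.

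In each of at least three differentiations, sister wells should lose purmorphamine on day 8, with all other treatment and the fixation day matched. She should count EN1/LMX1A double-positive cells over all nuclei, since qPCR cannot tell her how many cells are positive. The schedule to take forward is the one that reliably gives the highest fraction without sacrificing FOXA2 or OTX2. Harvest day and the CHIR boost can then be refined one at a time.

Before freezing at scale, she needs OTX2 in the EN1-positive cells and low GBX2 and KROX20, because EN1 alone could indicate anterior hindbrain. She should also mature a sample and confirm EN1 and FOXA2 in its TH-positive neurons.

Support for the duration effect is still slim, hence the pilot. Longer exposure has not itself been shown to improve grafts, so she must assess that outcome separately.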